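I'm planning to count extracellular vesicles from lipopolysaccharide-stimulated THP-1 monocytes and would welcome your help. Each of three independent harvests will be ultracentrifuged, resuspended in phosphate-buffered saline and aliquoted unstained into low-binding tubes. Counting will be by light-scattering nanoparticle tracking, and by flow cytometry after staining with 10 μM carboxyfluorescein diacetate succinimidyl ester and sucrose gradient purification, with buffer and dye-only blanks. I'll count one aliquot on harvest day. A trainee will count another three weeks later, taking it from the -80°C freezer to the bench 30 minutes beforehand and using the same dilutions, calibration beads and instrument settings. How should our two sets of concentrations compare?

If your counts disagreed despite good beads and blanks, I would look first at the freeze and thaw, since those controls never experience it. PBS offers no cryoprotection, so some vesicles may rupture, clump or stick to the tube. To halve the count, though, half would have to disappear or nearly all would have to pair up. With one thaw, low-binding tubes and only three weeks at -80°C, a modest loss is more likely. Thirty minutes on the bench, partly spent thawing, should add little.

The other hidden failure would be loss of the esterase activity that makes your dye fluorescent, which would lower the flow count while sparing the scattering count. Esterases generally tolerate a single freeze and short storage at this temperature, and each aliquot is freshly stained, so I wouldn't expect many vesicles to drop below threshold.

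Your two sets of concentrations should be broadly similar within each method, with the trainee's perhaps slightly lower. As a rough guide, differences of 10 to 30% would be unsurprising, especially with variable gradient recovery. Have the trainee mix the fully thawed aliquot gently, and compare tracking with tracking and flow with flow, since the two methods count different populations.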